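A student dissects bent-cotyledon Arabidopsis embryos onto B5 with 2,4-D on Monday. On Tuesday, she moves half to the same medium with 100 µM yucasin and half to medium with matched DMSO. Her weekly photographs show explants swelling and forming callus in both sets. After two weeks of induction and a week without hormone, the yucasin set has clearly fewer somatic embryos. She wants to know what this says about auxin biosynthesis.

Counts like these arise when 2,4-D induces embryo formation while yucasin limits the tissue's own auxin production by inhibiting YUCCA enzymes. The total depends on both how many explants live and how well they respond.

Question 1. When would a low total be uninterpretable?

It would be uninterpretable if explants had gone onto yucasin at dissection and their survival was unknown. According to one laboratory's observation, such exposure can kill them all, mimicking a complete block even beside healthy controls.

Question 2. Does that concern apply to her plates?

It does not. Her explants spent Monday to Tuesday without inhibitor, and the photographs show that they kept growing afterward. She should compare embryos per explant across replicate plates in the ordinary way and conclude that yucasin reduced embryo formation.

Question 3. How far can she take that conclusion?

It supports a contribution from auxin biosynthesis. A similar effect with L-kynurenine and rescue by IAA, each titrated for her medium, would strengthen it. Identifying the affected stage would require following a marker such as WOX2 on days 5 to 9.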